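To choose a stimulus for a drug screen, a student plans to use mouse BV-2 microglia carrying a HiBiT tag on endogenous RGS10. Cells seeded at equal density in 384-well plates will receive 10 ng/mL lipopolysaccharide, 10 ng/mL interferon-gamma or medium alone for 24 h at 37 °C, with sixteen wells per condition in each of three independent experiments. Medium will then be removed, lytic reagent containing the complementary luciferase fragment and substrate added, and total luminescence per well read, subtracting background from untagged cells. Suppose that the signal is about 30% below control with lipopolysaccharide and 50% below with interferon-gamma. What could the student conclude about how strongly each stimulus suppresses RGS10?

Total luminescence reflects RGS10 per cell multiplied by the number of cells remaining at lysis. Equal seeding fixes only the starting number. BV-2 cells divide rapidly, and both lipopolysaccharide and interferon-gamma can slow their growth or cause some death. Activation can also change adhesion, so removing the medium may remove different fractions of cells. Subtracting the untagged background corrects none of this.

These effects could plausibly be as large as the observed ones. If controls roughly double in 24 hours, losing half a doubling would lower the signal by about 30% with no change in RGS10 per cell. The ranking is also vulnerable: if interferon-gamma wells held about 30% fewer cells than lipopolysaccharide wells, suppression per cell would be equal. Replication would simply reproduce that bias.

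The student could conclude only that tagged RGS10 per well is about 30% and 50% lower. Real suppression is plausible, but its size, and whether interferon-gamma is the stronger suppressor, cannot be judged without measuring cell number. Before choosing a stimulus, the student should normalise luminescence to a nuclear count or validated live-cell protease signal taken after medium removal, ideally confirming with an immunoblot at equal protein loading.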